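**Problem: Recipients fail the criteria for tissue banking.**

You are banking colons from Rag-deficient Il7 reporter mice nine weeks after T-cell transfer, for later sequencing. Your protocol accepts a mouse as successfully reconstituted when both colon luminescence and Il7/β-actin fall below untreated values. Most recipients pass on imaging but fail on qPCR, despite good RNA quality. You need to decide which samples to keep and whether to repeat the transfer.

**Likely cause:** The qPCR criterion can reject successful transfers. T cells consume the surplus IL-7 that sustains epithelial hyperplasia, leaving fewer cells to emit light. Those cells also supply much of the β-actin RNA, so their loss barely moves the ratio. Consumption also appears to release Il7 from receptor-dependent repression, which can push Il7/β-actin modestly upward.

**Remedy:**

1. Remove the requirement that Il7/β-actin fall. Accept mice on T-cell engraftment, measured by flow cytometry or tissue staining, since selecting on Il7 would bias the sequencing.
2. Measure crypt height, producers per crypt and the Ki67-positive fraction to confirm that hyperplasia has receded.
3. Flag colons with colitis, because leukocyte RNA can distort both qPCR and sequencing.
4. Divide the fold change in excised-colon light by the fold change in producer number. A quotient above one is consistent with increased normalized mRNA.

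Repeat the transfer only if too few engrafted, uninflamed mice remain. Not every laboratory sees this pattern, so verify it in your colony before adopting any expression cutoff.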